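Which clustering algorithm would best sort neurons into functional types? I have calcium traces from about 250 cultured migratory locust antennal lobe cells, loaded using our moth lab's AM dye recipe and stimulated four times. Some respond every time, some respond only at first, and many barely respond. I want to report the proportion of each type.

Those groups could reflect dye handling. Cultured locust neurons rapidly sequester and expel several AM indicators, making responsive cells look silent or adapting, and clustering cannot undo that. Evidence for any particular dye is thin, so test yours beside Cal-520 AM (8 µM, 90 minutes, 30 °C, in L15 with 10 mM HEPES, pH 7.3). Add 5 µM calcimycin, a receptor-independent ionophore, early and late in separate dishes. Require diffuse fluorescence and strong responses at both times. If your dye fails, record again with validated Cal-520 before clustering.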